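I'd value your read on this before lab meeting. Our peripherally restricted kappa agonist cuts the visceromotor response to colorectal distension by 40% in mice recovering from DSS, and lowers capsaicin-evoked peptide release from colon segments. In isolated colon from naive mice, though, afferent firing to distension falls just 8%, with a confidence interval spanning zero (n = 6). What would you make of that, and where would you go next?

My best bet is that the agonist works mainly on sensitised afferents. Your behavioural result comes from post-DSS mice and your recordings from naive ones, and kappa inhibition of colonic afferents is much stronger during and after inflammation. The results need not conflict, although six preparations may also leave room for a modest effect, so show the interval's limits.

I would consider three other explanations, in this order:

- The drug may inhibit release more than spike generation. Kappa receptors inhibit calcium channels, so peptide release can fall while distension firing holds up. If you used brief ramps, they probably released too little substance P for its loss to affect firing. Capsaicin is also a different stimulus, so test capsaicin-evoked firing.
- The recording may dilute or miss the relevant fibres. An effect on high-threshold units can disappear in whole-nerve activity, and the visceromotor response depends heavily on pelvic afferents, which matters if you recorded splanchnic. Reanalyse by threshold and pressure first, as that costs no animals.
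- It may act outside the isolated preparation, for example at the dorsal root ganglia, or reach the CNS at your dose. Check for sedation and measure brain and spinal exposure.

Next I would record from post-DSS mice and matched controls at the recovery time used for behaviour, with drug and vehicle in each group. Get three stable distensions to 80 mmHg, ten minutes apart, then apply the drug for 15 to 20 minutes at concentrations bracketing the free plasma level. Track compliance too. Eight to ten animals per group is a reasonable starting estimate, but power it from your variance for the interaction between drug and DSS.

To test the release explanation, use separate naive splanchnic preparations at 1 mL/h: two reference ramps to 40 mmHg, then drug or vehicle, then one ramp to 120 mmHg over about ten minutes, normalised to the second reference. This exceeds physiological pressures and is not widely validated, so include a 10 µM aprepitant group to confirm an NK1 component. Inhibition of only the prolonged ramp would fit a peptide mechanism.

Confirm any inhibition with nor-BNI pretreatment, since some kappa agonists block sodium channels at micromolar concentrations. If sensitised afferents are still unaffected, compare intrathecal with systemic antagonist in vivo to help locate the action.

For lab meeting, I would say that the compound reduces visceromotor responses after colitis, and that its effect on sensitised or peptide-driven afferent firing is still untested.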